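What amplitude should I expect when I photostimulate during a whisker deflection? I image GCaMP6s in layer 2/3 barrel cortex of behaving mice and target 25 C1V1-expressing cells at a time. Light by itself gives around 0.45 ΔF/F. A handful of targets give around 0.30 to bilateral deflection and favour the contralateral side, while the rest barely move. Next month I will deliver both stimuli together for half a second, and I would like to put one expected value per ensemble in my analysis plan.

One value per ensemble would hide the fact that touch should raise the response of your handful and lower that of the rest. Simple addition would overestimate the silent majority by about 0.1 ΔF/F. Docking every cell for inhibition would underestimate the handful by the entire deduction, because well-driven cells show little net suppression.

Expect about 0.75 in the tuned cells and 0.35 in the silent ones, which is less than light alone gives them. Here is how to put that in your plan.

1. Reserve some trials for classification. Get side preference from the area under the ROC curve (AUC) for contralateral versus ipsilateral deflection. Get responsiveness from 2 × AUC − 1, this time comparing deflection with blanks.

2. Within each class, average the light response, P, and the whisker response, S. Tuned cells that also respond strongly to light are scarce, so allow extra sessions and keep the classes separate.

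3. Write down P + S, with no deduction, for well-driven, contralateral-preferring cells. Write P + S − 0.1 for untuned and ipsilateral-preferring cells. This distinction matters most.

4. Shuffle whisker, light, combined and blank trials in a pilot. With C as the combined response, replace the 0.1 with your own D = P + S − C, found per group and session. For power calculations beforehand, try a between-group standard deviation of 0.07–0.11 and include a smaller effect, such as 0.05.

5. Graph D against responsiveness, looking for a decline towards zero. Also graph each session's C − P against the whisker response of responsive cells you did not target, looking for a negative slope. Bear in mind that the light can suppress their responses too, by roughly a fifth.

The evidence is narrow, so remeasure D if your settings change or network responses are weak. Whether the suppression subtracts or divides is unsettled, and these predictions concern fluorescence, which need not track spikes linearly.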